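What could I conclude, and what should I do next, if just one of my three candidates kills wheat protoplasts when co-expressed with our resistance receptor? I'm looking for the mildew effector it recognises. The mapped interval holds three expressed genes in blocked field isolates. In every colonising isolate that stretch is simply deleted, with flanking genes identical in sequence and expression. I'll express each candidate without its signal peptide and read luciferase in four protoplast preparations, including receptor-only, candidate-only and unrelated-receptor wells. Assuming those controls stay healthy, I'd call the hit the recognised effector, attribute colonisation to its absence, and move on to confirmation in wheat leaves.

The colonising isolates are where I would expect hidden variety, since mildew can escape a receptor by losing an effector, altering its sequence or silencing it. If some retained a variant copy, killing by the blocked isolates' version would say little about why they colonise. Here, though, every one lacks the whole stretch, so there is no alternative allele to test. The flanking genes match in sequence and expression, which also removes the worry that the deletion acts by changing a neighbour.

Could a fall in luciferase mean something other than recognition? A toxic candidate would show in the candidate-only wells, an autoactive receptor in the receptor-only wells, and a nonspecific effect of co-expression with the unrelated receptor. Consistency across four preparations makes a poor batch of protoplasts an unlikely explanation. Removing the signal peptide reasonably approximates the mature protein that reaches the host cell, and the host here is wheat itself.

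The three candidates need not accumulate or fold equally well, so the two negatives are weaker evidence than the positive. One could conceivably be a second recognised effector. That wouldn't undo the hit, however, and because the deletion removes all three together, colonisation would still be explained by loss of recognition at this locus. Measuring the other two proteins would matter for claiming that they are never recognised, but it wouldn't change the next experiment.

What remains is the difference between overexpression in isolated cells and recognition in intact tissue, and the planned leaf work is the right next step for that.

With one reproducible hit and healthy controls, I would conclude that this candidate is an effector recognised by the receptor, and that its deletion is the well-supported explanation for colonisation by these isolates. Move on to confirmation in wheat leaves as planned.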